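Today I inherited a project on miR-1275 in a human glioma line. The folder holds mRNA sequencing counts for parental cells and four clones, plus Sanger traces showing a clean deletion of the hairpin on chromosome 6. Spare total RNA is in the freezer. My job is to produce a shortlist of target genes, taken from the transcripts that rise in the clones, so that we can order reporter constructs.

My shortlist means little unless the microRNA actually fell, and the traces only establish missing DNA. miR-1275 also matches transcribed ribosomal repeats, which are mostly absent from older assemblies. I will search a complete assembly with the mature sequence and regard the hits as candidates, since transcription does not prove mature output. Reports conflict, and the annotated gene may supply essentially everything in some cells. So I will thaw that RNA and compare mature miR-1275 in each clone with parental cells and a target-free synthetic pool. Only clones showing real loss go into the target analysis.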